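What does a normal result actually rule out? Two things I have read suggest rather little.

After conditional deletion of a receptor in mice, a brain region can stain almost normally for its RNA although many neurons have no receptor current. The colour reaction isn't proportional, and positive cells probably obscure their negative neighbours.

In prostate cancer cells treated with an androgen receptor blocker, knocking down that receptor delays the clustering of RNA and protein under stress. A heavy chemical dose conceals this, probably by overwhelming the need for the receptor. Both readouts seem to stop responding near their top end.

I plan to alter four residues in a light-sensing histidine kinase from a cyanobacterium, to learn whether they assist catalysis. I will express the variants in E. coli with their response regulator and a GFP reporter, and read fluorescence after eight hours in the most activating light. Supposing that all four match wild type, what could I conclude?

My illumination resembles the heavy dose, and accumulated GFP could level off like the stain. I don't know that this circuit saturates, but if it does, I would write off residues whose replacement costs most of the activity.

I could conclude only that the variants suffice to drive this reporter. Calling the residues unimportant takes an autophosphorylation measurement, which extra cultures and blots cannot supply. I will purify the proteins with their chromophore, label them with [γ-32P]ATP under identical lighting, and compare rates per protein within wild type's linear range, at least three times. A masked defect should appear as a shallower slope.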